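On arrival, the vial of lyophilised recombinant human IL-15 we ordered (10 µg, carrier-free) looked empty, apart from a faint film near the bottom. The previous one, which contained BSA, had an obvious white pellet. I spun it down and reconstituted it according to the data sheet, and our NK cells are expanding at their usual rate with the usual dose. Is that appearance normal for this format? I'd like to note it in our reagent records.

Yes, that is normal for carrier-free protein. Ten micrograms is barely visible and often dries as a thin, clear film. The white pellet in your previous vial was mostly BSA, along with any buffer salts or bulking agents. Spinning before opening was the right step, and normal expansion at the usual dose is good evidence that you recovered active cytokine.

For your records, you could write: "Recombinant human IL-15, 10 µg, carrier-free, lot [number]. Faint film on arrival, consistent with formulation. Centrifuged and reconstituted per data sheet on [date] at [concentration]. NK expansion comparable to previous lot at usual dose."

Carrier-free protein sticks to plastic more readily when dilute, so make working stocks in buffer with about 0.1% BSA or human serum albumin if your application allows, and freeze single-use aliquots in low-binding tubes.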